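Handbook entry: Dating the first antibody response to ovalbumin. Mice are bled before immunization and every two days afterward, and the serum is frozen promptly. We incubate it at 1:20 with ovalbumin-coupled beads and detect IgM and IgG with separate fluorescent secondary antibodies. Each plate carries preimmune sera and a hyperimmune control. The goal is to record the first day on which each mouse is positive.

1. Heat serum at 56°C for 30 minutes before dilution. Active complement can suppress signals roughly two- to tenfold, hiding early responses while the hyperimmune control stays positive.
2. Stay at 1:20. Further dilution can rescue abundant IgG, but scarce IgM may remain undetectable.
3. Set each isotype's cutoff at the mean plus three standard deviations of about 25 identically heated negatives, because heating can raise background.
4. Compare heated and unheated aliquots first, since results are mixed across labs. Keep heating only if weak samples separate better from negatives.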